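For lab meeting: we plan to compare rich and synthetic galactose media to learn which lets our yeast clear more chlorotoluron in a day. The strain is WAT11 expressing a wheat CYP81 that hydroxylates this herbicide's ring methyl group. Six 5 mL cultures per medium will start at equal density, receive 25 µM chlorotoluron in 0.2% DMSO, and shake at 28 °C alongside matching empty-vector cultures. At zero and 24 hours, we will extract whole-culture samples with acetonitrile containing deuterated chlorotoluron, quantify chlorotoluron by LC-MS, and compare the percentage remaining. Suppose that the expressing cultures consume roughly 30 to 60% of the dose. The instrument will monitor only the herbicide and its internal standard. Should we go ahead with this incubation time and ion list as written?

Your question is how much herbicide disappears in a day, so what matters is whether anything besides metabolism could lower its signal differently in the two media.

Chlorotoluron could stick to cells or collect inside them, especially in the denser culture, but extracting whole culture with acetonitrile recovers that fraction. Loss to the vessel, chemical breakdown and native yeast metabolism would also appear in the matching empty-vector cultures, as would concentration by evaporation. At 25 µM the herbicide is well below its water solubility, and the DMSO is low and equal throughout.

Rich medium could suppress ionization more than synthetic medium, but the deuterated standard elutes with or very near the parent and corrects for that. Each culture is also compared with its own starting sample.

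You might be tempted to add the hydroxymethyl product to the ion list. However, the reaction is already known, and the product could be oxidized further or conjugated, making it a less direct measure of clearance. It is unlikely to revert to chlorotoluron, and its greater polarity should separate it from the parent on a reversed-phase column. Product monitoring would matter if conversion were only a few percent, but a 30 to 60% loss is well above ordinary error for this method with six cultures per medium.

Over 24 hours, the media may support different growth, induction and plasmid retention, and activity may slow before the end. Those effects would complicate a comparison of initial rates per cell, but they are part of what determines which medium clears more in a day. Nor will the cultures appear equal merely through exhausting the dose, since even the fastest leave about 100 − 60 = 40%.

Yes, go ahead with the 24-hour incubation and the ion list as written. I expect clear depletion relative to the empty-vector cultures and am confident the comparison will reveal any substantial difference between the media, although these facts do not predict the winner.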